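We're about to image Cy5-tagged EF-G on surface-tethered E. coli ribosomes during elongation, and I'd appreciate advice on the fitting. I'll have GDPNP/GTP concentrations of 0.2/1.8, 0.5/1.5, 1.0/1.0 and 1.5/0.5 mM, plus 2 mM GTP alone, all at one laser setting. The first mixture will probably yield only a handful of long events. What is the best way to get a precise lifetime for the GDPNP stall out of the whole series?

Most people would reach for a global fit, with one slow lifetime and an amplitude for each mixture. That could give you a tight error bar on a misleading number. In your system, more analog relative to GTP can prolong stalls severalfold. Escape depends on the free mix, probably via nucleotide exchange on bound EF-G.

Instead, fit two exponentials to each mixture by maximum likelihood, freeing both the slow lifetime and its weight, and censor cut-off events. Accept a wide interval at 0.2/1.8 mM. Its few stalls can blend with slow normal releases and exaggerate the trend.

Base the real test on 1.5/0.5 mM and the lowest ratio that still gives plenty of stalls. Hold normal release at the GTP-only values, then compare linked and unlinked stall lifetimes. Measure Cy5 bleaching as well, since it can make different lifetimes look alike. If it competes with release, try reducing the laser power first.

Link the lifetimes across the tested range only if that fits well and bleaching is far slower. If they rise, extend your recordings and publish each one with its two concentrations.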